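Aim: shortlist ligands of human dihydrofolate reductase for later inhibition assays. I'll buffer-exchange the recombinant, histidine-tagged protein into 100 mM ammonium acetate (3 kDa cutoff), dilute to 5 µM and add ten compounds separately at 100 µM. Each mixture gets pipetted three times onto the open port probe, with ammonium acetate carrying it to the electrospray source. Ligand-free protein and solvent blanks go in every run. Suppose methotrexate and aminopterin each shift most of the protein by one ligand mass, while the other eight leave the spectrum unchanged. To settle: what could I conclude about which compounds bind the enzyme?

The ligand-free reference carries the same histidine tag as the samples, so the tag's mass cancels, although any effect on binding would not. To create these hits, the tag would have to hold two particular compounds at high occupancy and ignore eight others. A short, flexible tag is unlikely to do that, or to block the folate pocket. Methotrexate and aminopterin are also established tight binders of the untagged enzyme, and their binding indicates that the pocket is accessible.

The samples also differ from the reference in containing a twentyfold excess of compound, so blanks cannot cancel adducts formed as droplets dry. Such adducts usually give a diminishing ladder of one, two and more ligands. Conversion of most of the protein to a single 1:1 complex, with eight compounds giving nothing at the same concentration, fits specific binding much better.

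Losses during measurement need not be equal across compounds either. The probe dilutes each mixture into ligand-free carrier, and desolvation can strip off loosely held ligands. For a rough illustration, tenfold to hundredfold dilution leaves 1 to 10 µM compound, enough to retain substantial occupancy at a dissociation constant of 1 µM but little at 100 µM. Survival of the two antifolate complexes therefore does not guarantee survival of weak or mainly hydrophobic ones. This limits the meaning of a negative, but does not undermine the hits.

The supported conclusion is that methotrexate and aminopterin bind the enzyme, predominantly 1:1, and belong on the shortlist. The other eight show no detectable binding under these conditions and can reasonably be given lower priority, without being declared incapable of binding. The spectra do not rank the two hits by affinity or measure their potency, which the planned inhibition assays can address.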